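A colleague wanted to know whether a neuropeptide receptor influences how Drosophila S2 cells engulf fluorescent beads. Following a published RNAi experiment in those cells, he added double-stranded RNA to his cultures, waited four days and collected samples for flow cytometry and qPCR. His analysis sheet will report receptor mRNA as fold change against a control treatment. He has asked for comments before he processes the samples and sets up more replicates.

Hold the replicates until the receptor is shown to be expressed. Published RNAi does not guarantee that, and fold change makes even a barely detectable control equal one. Take untreated S2 samples from several unrelated RNA-seq studies and compute 1,000,000 × receptor value / protein-coding total. If it stays under roughly one while modest housekeeping genes register well, any uptake effect is probably off-target, and he should choose expressing cells. That cutoff is only a guide and stocks vary, so he should also inspect his own controls' raw Ct values beside a positive sample.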